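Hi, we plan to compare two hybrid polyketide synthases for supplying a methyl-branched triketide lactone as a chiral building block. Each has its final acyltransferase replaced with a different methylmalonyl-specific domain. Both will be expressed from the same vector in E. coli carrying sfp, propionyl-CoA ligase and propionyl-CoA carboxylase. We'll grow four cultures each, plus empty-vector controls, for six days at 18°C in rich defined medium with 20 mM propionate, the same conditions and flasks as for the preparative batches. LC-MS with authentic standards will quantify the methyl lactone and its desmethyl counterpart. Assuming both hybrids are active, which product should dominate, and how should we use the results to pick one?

The final acyltransferase determines which extender enters the last condensation: methylmalonyl-CoA gives your methyl lactone, and malonyl-CoA gives the desmethyl compound. E. coli has its own malonyl-CoA and normally very little methylmalonyl-CoA, but your ligase and carboxylase, fed 20 mM propionate, supply the missing substrate. With two active, methylmalonyl-specific domains, the methyl product should dominate in both strains. Some desmethyl product could still appear if discrimination is imperfect or the supply falls during six days of culture.

The hybrids may differ in more than selectivity. One could fold better, burden its host less, or draw down methylmalonyl-CoA faster and so change its own product ratio. Those effects would complicate a claim about intrinsic domain specificity. You are choosing a production strain, however, and testing it in the same medium, flasks and conditions as the preparative batches, so they are part of the performance you want to measure.

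The two lactones may ionize differently, but authentic standards account for that, and the empty-vector cultures reveal background peaks. A change in stereochemistry is unlikely because both domains load the same extender isomer and the domains that set configuration are unchanged. Four cultures each should expose a difference large enough to matter for supply.

There is little risk that this comparison will point you to the wrong producer, so run it as planned. Expect mainly methyl lactone and pick the hybrid with the higher absolute titer of it, provided its desmethyl content is acceptable for your purification. If the titers are indistinguishable within culture-to-culture variation, take the one with the cleaner product.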